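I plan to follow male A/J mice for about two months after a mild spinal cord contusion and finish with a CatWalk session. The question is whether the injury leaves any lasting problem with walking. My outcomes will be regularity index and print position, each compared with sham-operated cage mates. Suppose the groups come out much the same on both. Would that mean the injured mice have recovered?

Both numbers come from footfalls on glass. Regularity reflects how many steps fall into normal sequences, and print position reflects where a hindpaw lands relative to the preceding forepaw print. A/J shams already do badly on both, with regularity around 50%, where C57BL/6 shams reach 80–90%. Injured A/J males can therefore match their shams at eight weeks and still have a deficit. The poor baseline probably hides the change in print position, and might do the same for regularity.

So a tie wouldn't establish recovery. I need the measures that do detect this injury: time on girdle support, meaning both forepaws or both hindpaws alone, and time on all four paws.

I'll collect at least three uninterrupted crossings per mouse and compare both measures with A/J shams. Slower walking also changes support times, so I'll check whether any difference survives adjustment for speed. I also want Basso Mouse Scale scores, which stay below normal after this injury. Both support measures and Basso scoring go into the plan today.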